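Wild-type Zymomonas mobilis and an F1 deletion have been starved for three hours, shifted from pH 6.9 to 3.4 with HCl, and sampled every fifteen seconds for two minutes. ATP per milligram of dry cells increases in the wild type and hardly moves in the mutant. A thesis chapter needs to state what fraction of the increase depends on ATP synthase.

Start with what produces each trace. Define R as the ATP change per biomass after a pulse, minus the change after a mock addition. For acid,

R(wild type) = S + B,

where S requires intact synthase and B covers other routes. If a mutant retains a fraction k of those routes, then R(mutant) = kB, and

R(wild type) − R(mutant) = S + (1 − k)B.

The difference thus overstates S whenever background production is lost. A flat trace fits either B ≈ 0 or k ≈ 0, and the latter is plausible because a starved F1 deletion can lose substrate-level ATP production. Nor can B be assumed zero, since a metabolically competent FO deletion can still gain ATP after acid, for unknown reasons.

We therefore need an independent check on k. Starve wild type and both deletions, and give parallel portions of each acid, mock or 5 mM glucose, which supplies ATP through glycolysis. A normal glucose response supports k ≈ 1 without proving it. For that mutant only, report [R(wild type) − R(mutant)]/R(wild type) after acid as the provisional fraction. If both respond weakly to glucose, the fraction is undetermined.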